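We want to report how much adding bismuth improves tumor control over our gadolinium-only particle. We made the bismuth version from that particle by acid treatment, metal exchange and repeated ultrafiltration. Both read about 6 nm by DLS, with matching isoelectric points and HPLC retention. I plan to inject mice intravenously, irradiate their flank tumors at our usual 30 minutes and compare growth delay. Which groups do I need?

What stands out is that you reprocessed a particle sitting at the renal filtration threshold. A 1–2 nm shift hidden from your assays could keep it in blood much longer, so your comparison might mix composition with exposure.

Before assigning groups, check both sizes by Taylor dispersion with ICP-MS. Fit Gaussians to distinguish fragments, then use D = r²t/(24σ²) and diameter = kT/(3πηD). Here r is capillary radius, t mean elution time, σ² temporal variance, kT thermal energy and η viscosity.

Most importantly, follow both formulations at treatment dose, since the evidence is too sparse to predict clearance. Use three or more mice each at 30 minutes, 1, 4 and 24 hours and 7 days. Quantify both metals in blood, tumor, nearby tissue, kidney, liver and spleen. Give each formulation an interval with low blood and nearby levels but sustained tumor content.

Then include untreated, radiation-only, particle-only and combined groups. If the intervals differ, add groups irradiated at matched intervals, and compare tumor metal content before attributing any benefit to bismuth.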